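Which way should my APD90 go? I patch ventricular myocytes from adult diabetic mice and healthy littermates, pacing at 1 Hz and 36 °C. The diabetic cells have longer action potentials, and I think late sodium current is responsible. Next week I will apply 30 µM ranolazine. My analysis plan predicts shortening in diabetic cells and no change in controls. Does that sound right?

Change your ranolazine prediction to prolongation, and test your hypothesis with 10 µM eleclazine in both groups.

Ranolazine does inhibit late sodium current, but at 30 µM it lengthens mouse APD90. Mice have little IKr, its familiar off-target, so it presumably acts on other, unidentified currents. Eleclazine is more selective and should shorten APD90 even in your healthy littermates, whose basal late current appears to delay repolarization.

For each cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90, and compare with time-matched vehicle. Track APD90 − APD25 too, since the effect may be confined to late repolarization.

Verify block at the same concentrations by stepping from −120 to −20 mV for one second every ten seconds. Subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate from 350 to 800 ms, and divide by capacitance.

The evidence behind these predictions is limited, so get effect sizes for your diabetic model from a pilot. A longer action potential under ranolazine would not refute your hypothesis.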